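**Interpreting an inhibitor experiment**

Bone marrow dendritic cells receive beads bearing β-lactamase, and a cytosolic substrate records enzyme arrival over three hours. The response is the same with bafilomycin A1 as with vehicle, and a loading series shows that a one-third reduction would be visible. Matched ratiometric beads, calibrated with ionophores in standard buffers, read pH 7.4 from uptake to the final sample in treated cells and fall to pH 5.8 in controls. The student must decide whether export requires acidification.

An unchanged response under bafilomycin misleads when the drug leaves phagosomes slightly acidic. This can happen even at 0.5 µM, and the remaining acidity may be enough to permit export. Where pH is unknown, one therefore claims only that strong acidification is unnecessary. Going further ordinarily means following pH directly and neutralising by a second route, such as ammonium chloride.

Here, however, the treated phagosomes stayed at pH 7.4. The measurement was calibrated, used matching beads and covered the whole assay, while the controls showed that the probe could register a fall. There is no leftover acidity to explain the export, and a weak base is not needed to remove any.

The student should make the ordinary comparison between drug and vehicle across independent replicates and report: "Export was not detectably reduced when phagosomes were held at neutral pH, indicating that acidification is dispensable within the sensitivity of this assay." The one-third detection limit belongs beside that statement. Because experience with bafilomycin differs among laboratories, anyone changing cell type should repeat the pH check.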